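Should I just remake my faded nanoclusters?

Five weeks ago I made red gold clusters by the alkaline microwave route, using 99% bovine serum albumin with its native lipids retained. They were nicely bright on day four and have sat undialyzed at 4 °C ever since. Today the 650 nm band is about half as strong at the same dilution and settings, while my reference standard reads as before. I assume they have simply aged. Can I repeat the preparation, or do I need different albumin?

Yes, repeat it with the same bottle. Losing around half the intensity over a month or so in the refrigerator is normal for undialyzed clusters.

The albumin deserves suspicion when fresh preparations are weak or fade unusually early. Low purity is the larger concern, and defatting is a smaller one, since fatty acids bound to the protein help the gold emit. Someone using defatted material can gain about a quarter in quantum yield by supplying six palmitic acids per albumin.

You, however, have 99% protein that still carries its lipids, so neither problem applies. There is no removed fat to replace, and topping up ordinary albumin has no established benefit. Your steady reference also argues against instrument drift.

Make a new batch exactly as before, date it and refrigerate it. On its fourth day, when it should be near its brightest, measure it with your original dilution and settings. Compare that spectrum with the old day-four spectrum so that the ages match. In future, make smaller amounts and schedule demanding measurements for the first week.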